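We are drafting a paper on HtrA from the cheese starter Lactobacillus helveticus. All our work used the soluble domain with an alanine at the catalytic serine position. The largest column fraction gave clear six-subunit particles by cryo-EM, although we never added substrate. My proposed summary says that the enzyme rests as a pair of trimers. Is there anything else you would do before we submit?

Measure the wild-type ectodomain before making that claim. Replacing the catalytic serine can create a hexamer from a normally monomeric HtrA, and neither sharper maps nor peptide removal would exclude this. Nobody yet knows how widespread the effect is.

Make an otherwise identical active construct, which may well purify intact. Once it shows an undegraded band and casein cleavage, compare it with your variant by calibrated gel filtration, equally loaded and substrate-free. Let its size determine your summary, accepting a monomer as readily as a trimer. Unless it also forms hexamers, attribute your structure to the mutant.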